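Does a genetic tool act on every cell it is aimed at?

In mouse retina, the gene-deleting driver Rx-cre can work completely near the nose but patchily elsewhere. Standard top-to-bottom sections sample cells that kept the gene, making it appear less necessary than it is.

In mouse interneurons, Htr3A-Cre leaves many labelled cells with the receptor currents it should remove. Nobody knows why, and waiting doesn't help, although another driver works almost completely in its own lineage. In both tissues, missed cells preserve normal function.

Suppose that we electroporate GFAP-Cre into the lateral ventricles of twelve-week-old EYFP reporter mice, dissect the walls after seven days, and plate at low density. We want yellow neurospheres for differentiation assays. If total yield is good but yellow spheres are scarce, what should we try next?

Again, reach is being assumed, and a healthy output could come wholly from unreached cells.

| System | Tool | Cells missed | Misreading |
|---|---|---|---|
| Retina | Rx-cre | Many outside the nasal region | The gene is partly dispensable |
| Interneurons | Htr3A-Cre | Those retaining currents | The receptor matters little |
| Ventricle | Plasmid | Sphere founders | GFAP cells rarely form spheres |

Unlike the first two, this experiment leaves no useful subset to analyse separately. Adult electroporation labels predominantly ependymal-layer cells, probably through its route, and these form only temporary 5–10-cell clusters. Expect about zero labelled spheres, even after eight weeks.

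The next step is tamoxifen induction in about three GFAP-CreERT2 reporter mice. Decide the minimum sphere size beforehand, and passage yellow spheres before differentiating them.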